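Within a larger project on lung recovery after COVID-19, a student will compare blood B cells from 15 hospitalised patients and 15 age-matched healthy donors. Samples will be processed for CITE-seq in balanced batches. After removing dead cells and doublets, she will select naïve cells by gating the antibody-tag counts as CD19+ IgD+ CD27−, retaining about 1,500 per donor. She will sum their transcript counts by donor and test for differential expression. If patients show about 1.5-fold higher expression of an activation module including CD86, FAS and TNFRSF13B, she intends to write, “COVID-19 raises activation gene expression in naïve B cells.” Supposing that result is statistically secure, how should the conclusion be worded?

The donor is the unit of analysis, batches are balanced and ages are matched, so neither pseudoreplication nor processing day is a persuasive objection. About 1,500 cells per donor should give stable sums. Doublet removal also makes contamination by CD86-rich monocytes less likely, and ambient myeloid RNA would not readily explain TNFRSF13B.

My concern is what the gate contains. CD19+ IgD+ CD27− captures resting naïve cells, but also transitional cells, CD21-low CD11c+ activated naïve cells and some IgD+ atypical or memory cells lacking CD27, though studies differ on whether the memory share is large or slight. Severe infection can change their proportions considerably. CD86, FAS and TNFRSF13B are all characteristic of activated or antigen-experienced B cells, so this module is especially sensitive to that mixture.

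The arithmetic shows that this matters. If a minority expresses the module at ten times the resting level, expanding it from 2% to 9% of the gate moves the average from 1.18 to 1.81. That is roughly 1.5-fold, with no expression change within either population. Summed counts cannot distinguish this from a modest rise in every naïve cell, however small the P value. The expanded cells might derive from activated naïve precursors, but these samples cannot establish that ancestry.

The existing single-cell data can separate the readings, since that minority would contribute about 30 to 135 cells per donor. Subsets must be defined without the tested genes to avoid circularity. Separately, healthy controls cannot distinguish COVID-19 from treatment or acute illness generally, so “raises” overreaches.

Write: “Activation-module expression was about 1.5-fold higher in the CD19+ IgD+ CD27− blood B-cell compartment of hospitalised COVID-19 patients than in healthy donors; this may reflect altered subset composition.” I am confident in that wording, while composition remains a substantial but unproven risk. Before claiming a change in naïve cells themselves, repeat the donor-level comparison within resting naïve cells defined independently of the module.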